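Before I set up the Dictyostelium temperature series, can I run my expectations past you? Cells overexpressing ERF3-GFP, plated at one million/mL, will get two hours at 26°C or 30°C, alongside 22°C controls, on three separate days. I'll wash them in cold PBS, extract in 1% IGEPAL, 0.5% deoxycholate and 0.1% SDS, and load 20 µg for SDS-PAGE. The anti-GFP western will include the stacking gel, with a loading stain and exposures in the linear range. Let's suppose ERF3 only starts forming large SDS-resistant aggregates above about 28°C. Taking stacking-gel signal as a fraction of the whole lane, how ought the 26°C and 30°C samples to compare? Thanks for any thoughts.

What my blot would detect in the stacking gel is any GFP epitope held in material too large to migrate further. Without aggregates, I'd expect the fusion at its normal size, with only a similar trace near the wells at every temperature.

Could GFP itself supply the extra signal? It would have to become SDS-resistant between 26°C and 30°C. Although 30°C stresses Dictyostelium, folded GFP is stable far above that, and common variants fold well at 37°C. Any that misfolds should mostly dissolve in SDS. I therefore think the tag is unlikely to contribute much, although a GFP-only strain would test that directly.

Could preparation hide real aggregates? Cold PBS and this detergent mixture shouldn't dissolve SDS-resistant material. A hard clearing spin could pellet it, and boiling can dissociate some such assemblies, so I'd keep clarification gentle and sample heating mild and identical. Incomplete transfer could also lower the measured fraction, but losses would have to be nearly complete to erase the contrast with a sample containing no aggregates.

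Given a threshold near 28°C, I expect the 26°C samples to resemble the 22°C controls, with a stacking-gel fraction near background, and the 30°C samples to show a higher fraction. Much of the protein may still run as monomer after two hours, so I'd predict that direction without putting a number on the increase.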